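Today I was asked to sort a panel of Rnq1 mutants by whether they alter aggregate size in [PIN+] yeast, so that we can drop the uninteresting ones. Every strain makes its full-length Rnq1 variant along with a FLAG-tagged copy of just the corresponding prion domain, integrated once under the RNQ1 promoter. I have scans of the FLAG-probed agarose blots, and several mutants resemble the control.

I recommend comparing the panel without the FLAG construct before dropping anything, using an Rnq1 antibody and matched protein levels. A prion-domain fragment can hide a size change even when it shares the mutation and is expressed from one native-promoter copy, so I could discard the very mutants we want. If we need FLAG, I will use full-length Rnq1 after confirming side by side that it preserves each untagged result. The precedent is only one Sup35 deletion, so the untagged strains must settle whether this happens with Rnq1.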